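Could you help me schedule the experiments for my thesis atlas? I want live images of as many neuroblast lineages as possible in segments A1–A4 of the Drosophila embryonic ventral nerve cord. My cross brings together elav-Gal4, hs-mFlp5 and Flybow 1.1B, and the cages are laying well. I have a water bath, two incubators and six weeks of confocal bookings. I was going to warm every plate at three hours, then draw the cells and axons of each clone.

Run two cohorts, one shocked early and one at stage 11. Recombination appears to happen after a neuroblast delaminates, often following its first division, so you cannot rely on colors being inherited from the neuroectoderm. Your schedule would leave roughly a fifth of the lineages poorly represented.

1. Collect eggs for one hour at 25°C for each cohort.
2. Shock the first at stages 5–8, about 2.5–3.5 hours after laying. Use it for your drawings of early lineages, which will already have several progeny by stage 11.
3. Shock the second only at stage 11, about 6–7 hours after laying. Look here for NB2-4, NB3-3, NB4-3, NB4-4, NB5-4 and NB6-4.
4. For either shock, begin with sealed agar plates in a 37°C bath for 28 minutes, and adjust until neighboring clones can be told apart.
5. Move the plates to 14.5°C to limit further switching. Give the first cohort 16–18 hours there and then 5.5 hours at 25°C. Give the second 20 hours and then 2 hours at 25°C. The final warming brightens the signal.
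6. Image live at stages 16–17, with the default GFP as your map of cortex and neuropil. Expect some glia with elav-Gal4, and add repo-Gal4 if you want them labeled more strongly.
7. Keep a running count by lineage and cohort. When one remains rare, move the shock toward its delamination time before using more confocal hours.

Many clones will lack their first-born cells. You may never see aCC and pCC in NB1-1 or TB in NB1-2, and RP2 will seldom appear in NB4-2. Assign identities from position and the remaining axons, and note omissions against dye-labeled references. For complete lineages, apply DiI to single neuroectodermal cells.

These windows are workable but not proven best, and the timing of recombination is inferred, so let your counts guide you. NB5-5 may elude both cohorts.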